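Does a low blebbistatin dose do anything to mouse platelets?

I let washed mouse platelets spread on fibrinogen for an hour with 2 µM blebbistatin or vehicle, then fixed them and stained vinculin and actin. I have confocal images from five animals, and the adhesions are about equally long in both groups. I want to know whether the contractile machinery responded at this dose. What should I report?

Best answer: Measure molecular packing by super-resolution, because mild myosin inhibition can loosen adhesions and bundles while barely changing adhesion length. Image vinculin by STORM, cluster localisations inside adhesions with DBSCAN, and report cluster area and density (localisations divided by area). By STED, measure background-subtracted integrated phalloidin intensity across each bundle, divided by its width, and median myosin IIA cluster intensity. Look for larger, sparser vinculin clusters, less actin per width and dimmer myosin. Stain and image each animal's conditions identically. Evidence is limited, so confirm the force loss in mouse platelets on microposts.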